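An electrophysiologist would naturally assume that a light-driven pump which gives no current in frog egg cells is inactive. Yet a fluorescent protein, or even a short tag, joined directly to its C terminus can silence a working pump, possibly by hindering its action or its delivery to the surface.

The general difficulty is that an addition made for detection can remove the property being sought.

Worked case.

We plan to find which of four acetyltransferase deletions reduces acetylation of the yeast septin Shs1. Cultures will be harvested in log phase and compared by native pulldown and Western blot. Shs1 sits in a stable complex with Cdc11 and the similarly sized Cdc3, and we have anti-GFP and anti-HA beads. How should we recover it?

Either kind of bead requires a tag, and the obvious place is on Shs1. Shs1 would then correspond to the pump, and its acetyl signal to the current. C-terminal GFP does greatly reduce that signal, by an unknown mechanism, and triple HA apparently does too. With the wild-type lane already faint, a deletion that matters could be overlooked.

The pump can be rescued by redesigning its fusion, but Shs1 offers an easier route, since a partner can carry the handle. Leave Shs1 untagged and introduce Cdc11-GFP into the parent and all four mutants. Wash the captured complexes in 300 mM sodium acetate with 0.5% NP-40, and separate Shs1 from Cdc3 on 7.5% gels, one for silver staining and others for blotting. Identify the native band by its absence from an shs1 deletion, and compare strains by acetyl signal divided by Shs1 recovered.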